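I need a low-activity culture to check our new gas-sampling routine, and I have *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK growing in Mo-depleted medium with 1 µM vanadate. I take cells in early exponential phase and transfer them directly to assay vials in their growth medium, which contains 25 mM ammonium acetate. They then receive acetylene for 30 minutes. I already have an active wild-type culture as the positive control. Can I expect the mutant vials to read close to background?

Yes, you can. This genotype becomes a poor negative control when it is starved of Mo, supplied with vanadate and derepressed by removing fixed nitrogen. It then accumulates NifDK, possibly containing the vanadium cofactor, and can reduce acetylene as fast as its parent.

Your cells remain in 25 mM ammonium, which an early exponential culture will not have exhausted. Ammonium represses nitrogenase synthesis, so there will be essentially no NifDK to receive any cofactor. Go ahead with your ordinary sampling check.

Prepare three mutant vials, three cell-free vials and three positive controls with matching liquid and headspace volumes. Give them acetylene from the same supply, since the gas often contains a little ethylene. Sample at the start and at 30 minutes, convert peak areas with your ethylene standards, and compare the increases.

The mutant should track the cell-free vials while ethylene rises in the positive control. Follow a positive sample with an air injection to check for syringe carryover. Record the low control as an ammonium-repressed culture so that the next person prepares it the same way.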